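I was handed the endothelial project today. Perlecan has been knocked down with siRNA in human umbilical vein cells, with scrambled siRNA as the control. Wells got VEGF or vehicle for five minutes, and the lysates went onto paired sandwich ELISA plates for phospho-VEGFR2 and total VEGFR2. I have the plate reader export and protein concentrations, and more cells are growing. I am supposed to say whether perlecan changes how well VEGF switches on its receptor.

What does the total plate count? It sees VEGFR2 from the entire lysate, including internal stores, whereas VEGF meets only what is on the outside. If losing perlecan redistributes the receptor, a flat ratio could hide a real change in activation. Using an ELISA instead of a blot does nothing to fix that.

I need another run with sister wells that get no VEGF, because stimulation pulls receptor inward. I will treat them with impermeant biotin, quench, lyse, and recover labeled proteins with streptavidin. Recovered VEGFR2 over transferrin receptor gives S, provided the knockdown leaves that control steady. A no-biotin well and a cytosolic marker will check the capture.

R will be phospho/total after vehicle subtraction, and T will be input VEGFR2 per unit protein. With each scaled to scrambled, I will work out R × T/S per transfection and show it beside R and S.

The precedent is thin, so I should not assume a shift in either direction. Even a clear difference in this index would not prove that perlecan regulates VEGFR2 directly.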